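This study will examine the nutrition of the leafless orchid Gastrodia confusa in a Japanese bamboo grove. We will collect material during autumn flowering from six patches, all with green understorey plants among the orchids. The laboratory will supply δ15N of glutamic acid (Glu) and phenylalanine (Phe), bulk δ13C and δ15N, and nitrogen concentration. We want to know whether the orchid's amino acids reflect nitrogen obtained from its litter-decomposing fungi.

The primary analysis will compare Glu and Phe, each on its own, between orchids and neighbouring autotrophs. Fully fungus-fed plants exceed their neighbours by roughly 10‰ in both. The conventional trophic position (TP) subtracts Phe from Glu, which removes the enrichment and gives a producer's score of about 1 or less.

1. We will mark a 2 × 2 m plot in each patch and collect the orchid and several autotrophs inside it.
2. We will use fungus-free orchid stalks, since colonised roots may mask Phe enrichment.
3. We will take stalks at one stage and match reference organs where feasible, otherwise using leaves. Matching is a precaution of unproven benefit, but fruiting stalks can be about 4‰ heavier than emerging ones in both compounds.
4. Within each plot we will calculate εGlu = orchid Glu δ15N − mean autotroph Glu δ15N, and likewise εPhe.
5. We will judge each ε against the scatter among references. If both clearly exceed it, we will report enrichment consistent with fungal nitrogen. If only one does, or the excess is just a few per mil, we will call it tentative and repeat with matched tissues. If neither does, we will report no support, without excluding a diluted contribution.
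6. We will read these results beside bulk δ13C, δ15N and nitrogen concentration, all typically elevated in such plants. Any claim about fungal carbon will rest on δ13C against the same references.

Whether the enrichment comes from fungal amino acids or from 15N-rich nitrogen in another form is unsettled, and this design will not separate the two. Nor will we use ε to grade dependence on the fungus.

Both ε values will appear in the main results for every plot, and we will base our conclusion about nitrogen on them, even if TP falls near 1.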